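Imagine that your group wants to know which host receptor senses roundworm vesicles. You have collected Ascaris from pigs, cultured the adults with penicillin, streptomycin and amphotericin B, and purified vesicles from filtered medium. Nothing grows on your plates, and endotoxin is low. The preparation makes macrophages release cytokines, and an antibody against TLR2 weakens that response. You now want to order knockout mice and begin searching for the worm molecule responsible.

Before ordering those mice, ask whose molecule you are chasing. Mycoplasma lipoproteins activate TLR2, and gut worms can bring mycoplasma into culture. Your drugs may leave it alive, and it can slip through the filter into your vesicles. Ordinary plates generally miss it, and it has no lipopolysaccharide for an endotoxin test to find. A knockout could therefore confirm the receptor while leaving you wrong about the source.

So test your leftover medium by PCR, and make fresh material with ciprofloxacin added to the other drugs. Put 10 µg/mL in warm saline for four quarter-hour washes and three hour-long washes. Then keep 5 µg/mL in the culture, renewing it daily for no more than three days. Give every harvest its own mycoplasma test and agar plate, and reject it if either is positive.

This recipe has only one laboratory's work behind it, so check worm movement and vesicle activity with and without the drug. If verified clean vesicles still signal through TLR2, and processed worm-free medium does not, you have grounds to begin your search.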